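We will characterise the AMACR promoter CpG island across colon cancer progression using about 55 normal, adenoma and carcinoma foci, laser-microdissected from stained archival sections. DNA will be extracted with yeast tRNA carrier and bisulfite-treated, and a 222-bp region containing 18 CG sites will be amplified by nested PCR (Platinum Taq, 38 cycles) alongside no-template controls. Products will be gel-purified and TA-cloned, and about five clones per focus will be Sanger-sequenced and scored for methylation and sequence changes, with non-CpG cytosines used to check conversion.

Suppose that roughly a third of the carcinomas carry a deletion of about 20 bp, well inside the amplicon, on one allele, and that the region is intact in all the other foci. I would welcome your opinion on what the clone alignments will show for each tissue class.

I first wonder whether anything here could create or erase a 20-bp deletion. Fixation, staining and bisulfite damage DNA, but mostly cause failed templates or base changes. The yeast tRNA supplies no plausible competing amplicon. Taq can slip in the T-rich converted sequence, but usually by a base or two. A recurring 20-bp loss would need a favourable repeat or hairpin, and I would not expect that to respect tissue class.

Next I consider the gel, which selects by size. The deleted product is about 202 bp, against 222 bp. On an ordinary agarose gel these run close together, so a normal slice should collect both, although I would deliberately cut wide enough. Both should TA-clone similarly.

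Sampling is the likelier source of misses. With equal allele representation, five clones miss the deletion only about 3% of the time. If stromal contamination lowers its share to a third, that rises to roughly 13%. Few surviving templates could skew individual foci further, but should not erase the overall pattern.

I therefore expect full-length alignments from normal tissue, adenomas and about two-thirds of carcinomas, with methylation differences and scattered single-base errors. Close to a third of carcinomas, perhaps slightly fewer, should show a mixture of intact clones and clones sharing a roughly 20-bp gap, typically two or three of the five. I would score CG sites inside the gap as missing, and confirm the deletion by an independent PCR of unconverted DNA.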